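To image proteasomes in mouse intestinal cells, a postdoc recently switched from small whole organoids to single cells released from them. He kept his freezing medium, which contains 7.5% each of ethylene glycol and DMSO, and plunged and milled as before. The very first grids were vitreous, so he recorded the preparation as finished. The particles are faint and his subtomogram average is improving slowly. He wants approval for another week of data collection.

The freezing medium needs another look before he collects more. He made the specimen much smaller but kept the dose chosen for the larger one. Cryoprotectant brings the solvent closer to protein in scattering power, so faint particles become harder to align. An ice check detects too little of it and can never detect too much.

Mouse embryos give a sense of scale. Whole ones are plunged in 7.5% of each agent, whereas their isolated 35 µm blastomeres need only 2.33%, with 1.75% falling short. Those figures are not established for intestinal cells, which are smaller and may need less.

He should freeze well-separated cells in 3.5%, 2.33%, 1.75%, 1% and none of each, plunging promptly after dissociation. He should then examine lamellae from several grids per condition and keep the weakest mixture that vitrifies dependably.

To see what this buys, he can compare old and new tomograms at matched thickness and defocus, then refine equal numbers of particles. The microscope, detector and milling must stay the same, or their effects will be credited to the medium.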